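In inside-out HeLa cell patches at room temperature, the human chloride channel C832A-CFTR responds to cysteine-modifying reagents without any engineered cysteine. Positively charged MTSET raises its current two- to threefold, before or after activation by protein kinase A (PKA), and the pre-PKA rise survives washout. Negatively charged MTSES inhibits it strongly and irreversibly at 50 µM. If you add a cysteine to this parent construct and attribute every lasting change to it, you can mistake background for a site-specific effect.

The reagents likely modify the channel's remaining native cysteines, although something in the preparation, such as another protein in the patch, could be responsible.

Results differ between labs, so check your own parent first. Apply 50 µM MTSET or vehicle to the cytoplasmic face of a few patches, some before PKA and some after, then wash out. Keep 1 mM ATP present throughout. Subtract leak, because pre-PKA currents are tiny. Test 50 µM MTSES separately if you need it.

If the reagent does no more than vehicle, it is usable, and even a twofold change in a mutant may be site-specific. If the parent responds, judge mutants against that measured response. If inhibition is strong, change reagent or background. MTSET is a workable replacement for MTSES when negative charge isn't essential.

This recipe can distinguish a site's response from the background, without removing that background. Treat parent and mutant identically.

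1. Record in 1 mM ATP without PKA for over three minutes.
2. Apply MTSET until the current plateaus. Start at 50 µM, which saturates the parent's response after PKA.
3. Wash out the reagent, keeping ATP present.
4. Add 75 nM PKA and record the plateau.
5. Report the current after MTSET both as a multiple of the ATP-only current and as a fraction of the final PKA current.

In this background, the regulatory-domain mutants Q767C and T774C give roughly ten- to twentyfold increases before PKA, yet respond like the parent when MTSET follows PKA. Substituting alanine or lysine at a site, and separately at its neighbours, offers a reagent-free cross-check of whether that region helps keep the channel closed.

Whether the same background effects occur in wild-type or cysteine-free CFTR, in other host cells, or with other cysteine reagents isn't established, so run the parent check there too. Recordings made without these reagents need no such control, including comparisons of a cysteine mutant with its parent before exposure.

Whenever you do apply a reagent, call a site responsive only if its change clearly differs from that of your identically treated parent.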